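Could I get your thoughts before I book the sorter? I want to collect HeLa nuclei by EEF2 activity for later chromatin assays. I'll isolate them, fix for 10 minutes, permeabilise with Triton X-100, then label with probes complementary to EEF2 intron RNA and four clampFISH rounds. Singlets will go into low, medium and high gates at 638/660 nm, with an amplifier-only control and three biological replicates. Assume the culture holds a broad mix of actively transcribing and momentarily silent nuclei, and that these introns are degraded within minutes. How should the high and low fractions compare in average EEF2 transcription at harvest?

Introns that disappear within minutes are found mainly at active transcription sites, so their abundance reports current or very recent transcription. ClampFISH amplifies that signal enough for sorting, and without a denaturation step the probes should bind RNA with little contribution from genomic DNA.

The step I paused over is isolating nuclei before fixation, since a short-lived signal might fade in the meantime. However, lysis removes the nucleotides needed for elongation, and a normal cold, RNase-free preparation greatly slows splicing and decay while nascent transcripts stay attached to chromatin. Modest losses would dim the population without reversing its order. Variation in amplification will blur neighbouring gates, but it should not erase the contrast between the extremes of a broad distribution.

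The high fraction should therefore have clearly greater average EEF2 transcription at harvest, being enriched for nuclei with more active alleles or stronger bursts. The low fraction should be enriched for momentarily silent or weakly transcribing nuclei, with the medium fraction in between.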